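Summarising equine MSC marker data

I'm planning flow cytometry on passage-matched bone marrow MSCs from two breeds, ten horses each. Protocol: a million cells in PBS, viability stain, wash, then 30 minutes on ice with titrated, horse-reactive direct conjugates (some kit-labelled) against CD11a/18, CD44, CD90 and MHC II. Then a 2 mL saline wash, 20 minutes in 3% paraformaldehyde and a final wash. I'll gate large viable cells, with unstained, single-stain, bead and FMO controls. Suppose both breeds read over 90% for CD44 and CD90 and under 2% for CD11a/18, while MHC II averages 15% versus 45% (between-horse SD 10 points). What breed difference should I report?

Report that MHC II-positive cells average 30 percentage points higher in the second breed (45% versus 15%; 95% confidence interval roughly 21 to 39 points), while both breeds are CD44-high, CD90-high and essentially CD11a/18-negative.

With ten horses per breed and an SD of 10, the standard error of the difference is about 4.5 points, giving t ≈ 6.7 and p < 0.001. Contaminating leukocytes could add MHC II signal, directly or through Fc binding, but with CD11a/18 below 2% they are far too few to explain a 30-point gap. Dead cells are excluded, and both breeds share the same passage and reagents. Plot each horse's value alongside the breed means.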